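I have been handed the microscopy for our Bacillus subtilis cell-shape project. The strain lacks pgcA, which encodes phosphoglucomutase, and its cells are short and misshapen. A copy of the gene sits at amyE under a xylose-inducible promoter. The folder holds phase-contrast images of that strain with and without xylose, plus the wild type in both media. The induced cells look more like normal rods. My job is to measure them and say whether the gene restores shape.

Ordinarily I would compare induced with uninduced cells, but that confuses making the enzyme with supplying xylose. Sugar alone might improve this mutant. I know of no bypass, but neither that nor a persistently low glycolipid measurement would exclude one.

I need images of the deletion carrying an empty amyE insertion, with and without the same xylose dose, grown alongside the other strains. I will credit pgcA only with improvement beyond that control in xylose. If both look equally normal, I will repeat using the native promoter.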